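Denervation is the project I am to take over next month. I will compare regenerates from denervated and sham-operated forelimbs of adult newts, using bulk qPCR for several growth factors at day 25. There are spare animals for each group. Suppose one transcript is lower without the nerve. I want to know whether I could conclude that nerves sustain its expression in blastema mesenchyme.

Blaming mesenchyme could mean mistaking a difference in blood for a resident-cell response. Adult newts' nucleated erythrocytes express growth factor genes and accumulate in blastema vessels. They aren't established as the cause of bulk growth factor changes, and labs' findings disagree, so I'll check mine. I'll assay blood, purifying erythrocytes if it's positive. Above all, I'll localize the target in day-25 sections from both groups, identifying red cells and vessel walls. Meanwhile, I'll record any drop as a whole-regenerate change to which erythrocytes may contribute.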